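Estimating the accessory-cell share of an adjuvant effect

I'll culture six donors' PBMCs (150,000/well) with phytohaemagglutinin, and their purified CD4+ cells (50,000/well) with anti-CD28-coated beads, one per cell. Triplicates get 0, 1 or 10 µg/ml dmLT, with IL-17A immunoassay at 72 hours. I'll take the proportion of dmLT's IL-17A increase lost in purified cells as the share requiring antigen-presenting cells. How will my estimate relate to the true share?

Bead stimulation of purified T cells was developed with anti-CD3 and anti-CD28 together. It relies on anti-CD3 to trigger the T cell receptor, with CD28 supplying costimulation. Your beads, as described, carry only anti-CD28, and conventional anti-CD28 alone does not meaningfully activate resting CD4+ cells. Your PBMCs, meanwhile, do receive a receptor signal from phytohaemagglutinin.

The purified arm therefore loses both its accessory cells and its activating stimulus. dmLT is not expected to replace that stimulus, so IL-17A should stay near background at every dose. Even a strong direct effect on activated T cells would be invisible. A superagonistic CD28 antibody would be an exception, but nothing here suggests you have one.

Unequal cell numbers matter much less, since 150,000 PBMCs contain roughly 45,000 to 75,000 CD4+ cells, reasonably close to your 50,000.

Your estimate will come out near 100% whatever the true share is, so it will overstate that share unless the effect really is entirely accessory-cell dependent. It could be close by coincidence, but this design cannot tell you. Use anti-CD3/anti-CD28 beads and confirm that they induce measurable, submaximal IL-17A without dmLT. Then compare the same number of CD4+ cells with and without autologous monocytes added back, using those beads in both arms, so that accessory cells are the only difference.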